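Filming antibiotic-treated bacteria in a flow chamber is meant to reveal how long their membrane bulges last before bursting. Even gentle flow, however, detaches some bulges, which stop growing and persist. This probably explains part of their longer survival under flow. In general, an object that loses its connection also loses whatever that connection supplied, although the experimenter may go on recording it as before.

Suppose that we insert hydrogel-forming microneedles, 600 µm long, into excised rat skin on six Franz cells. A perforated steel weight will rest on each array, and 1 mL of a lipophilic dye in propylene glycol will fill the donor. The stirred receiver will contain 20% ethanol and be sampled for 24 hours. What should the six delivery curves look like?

The array, like the bulge, meets liquid while depending on an insecure connection. The bulge needs its cell in order to grow, and the needles draw water from the skin in order to swell. With PEG 400 on pig skin, loosely weighted arrays can come out unswollen and deliver nothing. This skin and solvent may behave differently, but suspect a mixture of rising and nearly flat curves, whose mean understates delivery.

Detachment is worth scoring as an outcome in the bacteria. Here it wastes a cell, so prevent it.

1. Fit a spacer ring about 0.5 mm thick to allow swelling, and press the array in for 30 seconds.
2. Lay a rigid open grid across both, in place of the weight.
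3. Clamp donor, grid, spacer and skin to the receiver before adding dye.
4. Pilot this assembly, checking that the needles finish swollen and embedded. Read a flat curve with lifted, unswollen needles as failed retention.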